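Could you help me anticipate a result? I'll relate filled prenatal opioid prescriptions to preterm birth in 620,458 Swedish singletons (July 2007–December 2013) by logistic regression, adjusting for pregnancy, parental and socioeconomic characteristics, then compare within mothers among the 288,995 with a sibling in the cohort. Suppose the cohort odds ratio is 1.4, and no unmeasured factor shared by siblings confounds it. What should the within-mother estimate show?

Let's count who actually informs the comparison. We have roughly 140,000 sibling pairs. With preterm birth near 5%, perhaps 10,000 pairs differ in outcome. If around 4–5% of pregnancies are exposed, with some mothers exposed repeatedly, roughly 700–900 of those pairs also differ in exposure. That gives a standard error near 0.07 on the log odds ratio, against a signal of 0.34, so we don't run out of information.

Could mothers with two births in this window be unrepresentative enough to weaken the association? A different baseline risk or prescribing rate wouldn't do it, because the odds ratio itself has to differ. Siblings make up 47% of our cohort, so for theirs to be 1.0, everyone else's would have to be roughly 1.8–1.9. Many of those others simply have siblings born outside the window, which makes such a split implausible. We can confirm this by running the ordinary model in the sibling subset.

We should therefore expect a within-mother odds ratio near 1.4, with a wider 95% interval of roughly 1.2–1.6, keeping birth order and maternal age in the model. Conditioning on the mother may nudge the odds ratio slightly upward, but under your assumption we have no good reason to expect a fall to 1.0.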